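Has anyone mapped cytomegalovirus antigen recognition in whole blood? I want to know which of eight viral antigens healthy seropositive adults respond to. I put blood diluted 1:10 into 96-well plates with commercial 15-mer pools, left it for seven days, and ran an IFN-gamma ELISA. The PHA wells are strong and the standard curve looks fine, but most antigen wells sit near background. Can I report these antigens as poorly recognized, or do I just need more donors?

Don't report that yet, and don't recruit more people for the same assay. Pools that perform well overnight or with isolated PBMC can be nearly silent after a week in whole blood. The likely reason is that proteases in the blood break the peptides down before they can sustain a proliferating response. Your PHA wells cannot detect this, because PHA works whether or not your peptides survive.

The fix that matters most is switching to recombinant protein. Here is how I would proceed.

1. Check that the problem applies to you, since the evidence is early, the mechanism is unconfirmed, and not every lab sees it. Take a known antigen such as pp65 as both pool and protein. Test each overnight and for seven days in seropositive and seronegative donors. A pool that works only overnight suggests an artifact of format.
2. Obtain all eight candidates as low-endotoxin proteins. Multiply EU/mg by the final µg/mL and divide by 1,000 to get EU/mL, which should be below about 0.1. For example, 10 EU/mg at 5 µg/mL gives 0.05 EU/mL.
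3. In each well, combine 100 µL of protein at 10 µg/mL with 100 µL of blood diluted 1:5 in RPMI with glutamine. Try a small run first, as this is scaled down from 1 mL cultures.
4. Keep your medium and PHA wells, and add pp65 protein plus an unrelated protein from the same production process.
5. Collect supernatants after seven days at 37°C in 5% CO₂, and subtract each person's unstimulated value.
6. Define positivity using the seronegative donors, whose responses to protein may reflect contaminants or cross-reactivity.

If your budget only covers the pools, move to ELISpot or overnight whole blood, which mainly detect circulating effectors. Nobody should assume that topping up peptides rescues the long culture. Also avoid ranking peptide results against protein results.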